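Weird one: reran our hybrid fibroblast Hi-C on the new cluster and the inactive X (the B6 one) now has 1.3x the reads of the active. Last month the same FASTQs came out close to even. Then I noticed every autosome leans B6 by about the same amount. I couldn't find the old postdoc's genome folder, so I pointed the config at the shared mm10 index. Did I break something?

Your data are fine, and this is almost certainly reference bias. mm10 is B6, so reads from the other strain carry mismatches and map less often, tilting every chromosome alike. The postdoc's genome was probably N-masked at strain SNPs.

1. Check last month's BAM header (samtools view -H) or logs for the old index path, in case it survives.
2. Otherwise, run SNPsplit_genome_preparation with your other strain and a Mouse Genomes Project VCF on GRCm38, since GRCm39 coordinates won't match. Index the masked genome.
3. Remap a few million pairs and check that the autosomes return to about even, then rerun everything. If they still lean, compare the SNP file, aligner version and MAPQ cutoff with last month's.

Don't just rescale the counts, because the bias varies locally with SNP density.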